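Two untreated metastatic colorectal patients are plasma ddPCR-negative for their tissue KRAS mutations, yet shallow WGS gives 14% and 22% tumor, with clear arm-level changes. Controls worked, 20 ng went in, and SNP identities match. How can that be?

A negative ddPCR describes one locus and doesn't cap the tumor fraction, even before treatment. Your estimates are plausibly real, with clear arm-level changes and values well above the 3–5% that background can produce.

So either the assay isn't seeing those particular mutations, or the DNA being shed doesn't carry them. Sensitivity isn't the problem, since 20 ng is about 6,000 genome copies and should give hundreds of mutant ones at those fractions.

1. The assay may not match the variant. With two cases, I'd check this first. Compare the exact nucleotide changes with the assay's coverage, because a G12/G13 kit misses Q61 and A146, and kit controls can still pass. Inspect raw plots for misgated clusters, then regate or change assay.
2. The tissue call may be wrong or subclonal. Review its allele fraction against tumor purity, and retest another block if it's low.
3. The metastases may come from a KRAS wild-type clone or a second primary. This is uncommon without treatment, and genotyping a metastasis would settle it.
4. The copy number changes may come from a blood clone or another cancer. Gains of 8q, 13q and 20q with loss of 18q favor colorectal origin, and buffy coat sequencing checks the blood.

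The quickest discriminator is to run the original tissue DNA in the same ddPCR. A negative points to the assay or tissue call. If it's positive, compare the plasma copy number profile with tissue and another draw, and run a plasma panel covering RAS, BRAF, APC and TP53. Matching profiles support a true ddPCR miss, even if the cause stays unclear.

Resolve this before anyone treats either patient as RAS wild-type for anti-EGFR therapy.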